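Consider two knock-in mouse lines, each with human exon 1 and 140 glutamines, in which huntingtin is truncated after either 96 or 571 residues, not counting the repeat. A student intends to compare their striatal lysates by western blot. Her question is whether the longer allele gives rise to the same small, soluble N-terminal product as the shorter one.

Both alleles give the same single soluble band, an N-terminal piece of roughly exon 1 length. Its position therefore cannot reveal where an allele is truncated. Seeing it depends chiefly on the antibody: 1C2, although directed against polyglutamine, misses this fragment in these mice. mEM48 detects it, along with aggregates held in the stacking gel.

The student should take striata at about three months, well before the soluble signal dwindles, and sonicate them in RIPA buffer. She should separate the whole lysate on a 4-20% Tris-glycine gel, blot the entire gel onto nitrocellulose, and apply mEM48 at 1:50. PVDF is a poor substitute because the fragment can be lost from it.

On this gel the band is expected near 50 kDa, where mouse IgG heavy chain also runs. Findings also vary among laboratories, so her first run should include wild-type and diluted, repeat-matched R6/2 lysates, with duplicate lanes probed with 1C2. She should then compare the two lines using only the band shared with R6/2 and absent from wild type.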